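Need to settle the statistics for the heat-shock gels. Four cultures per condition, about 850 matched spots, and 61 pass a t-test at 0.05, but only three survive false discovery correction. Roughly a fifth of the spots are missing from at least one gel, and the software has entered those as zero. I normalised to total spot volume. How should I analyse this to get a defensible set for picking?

Change those zeros to missing values and rerun the analysis. An undetected spot is often a matching failure, and zeros both inflate variance and create false differences. With 850 tests, about 42 could pass by chance, so the 61 aren't a defensible list.

- Check the gaps against the images and repair mismatches. If possible, align the gels and apply common spot outlines, which removes most gaps.
- Keep spots measured in at least three cultures per condition.
- Take log2 volumes and median-normalise using spots present on every gel, since strongly induced chaperones can skew total volume.
- Check a PCA plot for outliers and batch effects.
- Run limma, including batch if relevant. Sharing variance information across spots improves power with four replicates, and it tolerates missing values.
- Apply Benjamini-Hochberg correction with thresholds fixed beforehand. I'd use 10% FDR for picking, prioritising changes of at least 1.5-fold.

List spots present in all four gels of one condition and visibly absent from the other separately, as these may be your best heat-shock responders.

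If few still survive, pick the top 15 to 20 as exploratory candidates and confirm them in fresh cultures. Favour well-resolved spots with enough material to identify.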